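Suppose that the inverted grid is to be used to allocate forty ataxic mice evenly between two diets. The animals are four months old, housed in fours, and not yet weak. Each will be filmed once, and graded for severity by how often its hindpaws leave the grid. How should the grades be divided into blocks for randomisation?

Blocking works only if the grade tracks severity, and this grade counts an act that may be optional. Giving up a foothold is probably a privilege of the steady, so the worst performers can appear faultless. Here, badly affected mice will tend to cling and score zero, as will many others. The blocks would separate little, and any mouse agile enough to dangle would be labelled severe.

Hindlimb releases with the forepaws holding can signal better function, and are rare in ataxic mice, which make short pauses instead. Remove releases from the severity grade. Have a blinded observer total the immobile time, trying a 1 s minimum because pauses average below 3 s, and divide by hang time if it varies. Since the evidence is slight, confirm that greater immobility accompanies poorer beam walking. If so, rank by immobility and randomise within consecutive blocks of four.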